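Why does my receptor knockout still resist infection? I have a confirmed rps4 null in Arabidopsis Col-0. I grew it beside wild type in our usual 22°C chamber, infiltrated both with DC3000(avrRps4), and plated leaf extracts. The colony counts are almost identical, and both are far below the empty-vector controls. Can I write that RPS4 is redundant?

Repeat it with plants grown and infected at 24°C first. Col-0 lacking RPS4 can resist like wild type at 22°C yet be fully susceptible two degrees warmer, partly because the Columbia-specific gene SNC1 compensates in cooler conditions.

Measure temperature beside the leaves, and avoid 28°C, where wild-type resistance also fails. For each genotype, subtract mean log10 counts with avrRps4 from those with empty vector. The wild-type gap minus the knockout gap estimates RPS4's nonredundant contribution.

Results vary between labs, so check both temperatures yourself. For now, write "not detectably required in Col-0 at 22°C."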